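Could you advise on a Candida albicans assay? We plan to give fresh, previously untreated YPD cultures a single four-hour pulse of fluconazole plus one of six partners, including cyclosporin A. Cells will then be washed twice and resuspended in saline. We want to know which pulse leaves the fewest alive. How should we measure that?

Drug carried onto the agar is the usual concern, but your two washes deal with it.

I did pause over ranking treatments so soon, since an effect can ebb when cells live with a challenge for days. Left in fluconazole plus cyclosporin, Candida declines at first and is proliferating again by 72 h, so early counts overrate that pair as a continuous treatment.

That trap needs exposure to continue or recur. Your cells meet the drugs once, and treatment ends at four hours. A count taken then measures exactly what you want.

Use an ordinary survival assay. Plate serial dilutions on drug-free agar just before the pulse and straight after washing, with untreated and single-drug controls. Count colonies after 24–48 h and rank by the fraction surviving.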